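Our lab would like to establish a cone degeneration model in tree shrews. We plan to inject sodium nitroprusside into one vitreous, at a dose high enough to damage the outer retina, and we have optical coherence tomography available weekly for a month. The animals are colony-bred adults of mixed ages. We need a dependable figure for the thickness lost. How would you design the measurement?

Treating one of two paired organs invites you to use the other as the standard. Doing so assumes that the treatment's consequences are as local as its delivery. When they aren't, part of the real effect is counted as background and removed.

There is a specific reason to doubt that assumption for your drug. In ground squirrels, damaging intravitreal doses can also injure the opposite, vehicle-injected eye, so that comparing eyes understates or hides the loss. The evidence is limited and the mechanism unknown, so I can't say that tree shrews will do likewise. If they do, you would publish too small a figure, and later users might rely on a "normal" eye that has lesions.

Make your first cohort answer that question. Randomize within age bands, giving one group drug in one eye and vehicle in the other, and a second group equal volumes of vehicle in both. Take volume scans of every eye before injecting, then weekly at registered locations. Wait for early distortion to settle before judging thinning. In squirrels that means day 14 onward, but confirm it in your animals.

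Express loss as a fraction of each eye's own baseline, and report the mean in drug eyes minus the mean in vehicle-only animals. Then examine the fellow eyes, masked and one by one, since an average can bury a patchy lesion. If the injury stays local, they should show no more thinning or outer band disruption than the vehicle-only group.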